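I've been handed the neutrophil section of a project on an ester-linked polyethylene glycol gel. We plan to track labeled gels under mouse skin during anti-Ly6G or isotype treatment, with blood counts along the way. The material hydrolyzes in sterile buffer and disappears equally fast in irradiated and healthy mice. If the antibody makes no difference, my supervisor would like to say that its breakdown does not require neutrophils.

I would object to that sentence for a hyaluronic acid cryogel. There, a minority of neutrophils stays in the implant despite antibody treatment, and normal breakdown depends on the phagocyte oxidase. Matching curves cannot exclude a cell that is still on site.

Our gel, though, comes apart in buffer with no cells present. It also keeps its usual pace in irradiated hosts, where both neutrophils and implant macrophages are heavily reduced. Together, those facts show that its breakdown needs no phagocyte. Even if some neutrophils escape the antibody and reach the gel, the conclusion holds, because it never rested on their complete removal. I have no reason to order oxidase-deficient animals or add harvests to hunt for survivors.

I'll run the antibody and isotype groups as proposed, confirm the treatment in blood, and compare the normalized fluorescence curves. If they agree, I'll write that neutrophils are dispensable for degradation of this material, citing its cell-free hydrolysis and its behavior in irradiated mice alongside the depletion.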